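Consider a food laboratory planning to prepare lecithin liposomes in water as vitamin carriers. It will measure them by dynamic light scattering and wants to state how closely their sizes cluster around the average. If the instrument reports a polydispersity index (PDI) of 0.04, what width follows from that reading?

Diffusing particles produce intensity fluctuations whose correlation decays at size-dependent rates. PDI estimates the intensity-weighted variance of those rates divided by their squared mean. For one narrow population, relative width is therefore approximately √PDI, here 20%.

That step assumes uniformity. In aqueous PHPMA block copolymer dispersions, sphere and vesicle mixtures can match the low PDI of uniform vesicles. For liposomes this is unsettled, so treat 0.04 as provisional.

Shape and width thus need separate evidence. Check morphology by transmission electron microscopy, fit small-angle X-ray scattering with a vesicle model, and report the mid-membrane radius's standard deviation divided by its mean.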